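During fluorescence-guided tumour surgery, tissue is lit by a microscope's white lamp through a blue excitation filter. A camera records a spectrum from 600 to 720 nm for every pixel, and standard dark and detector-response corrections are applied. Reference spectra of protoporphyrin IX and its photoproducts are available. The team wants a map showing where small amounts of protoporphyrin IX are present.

Question 1. Why not assume that the background falls, as autofluorescence does?

Answer. Reflected light leaking from the lamp rises with wavelength and can be the larger contribution. Excluding that rise distorts amplitudes and enlarges residuals.

Question 2. What should be fitted?

Answer. Fit the reference spectra with nonnegative amplitudes, plus a straight line with a free intercept and a slope of either sign. Verify it on blanks.

Question 3. When is a pixel positive?

Answer. Its protoporphyrin amplitude must exceed the 99.99% confidence half-width from its own fit, because sensitivity varies across tissue.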